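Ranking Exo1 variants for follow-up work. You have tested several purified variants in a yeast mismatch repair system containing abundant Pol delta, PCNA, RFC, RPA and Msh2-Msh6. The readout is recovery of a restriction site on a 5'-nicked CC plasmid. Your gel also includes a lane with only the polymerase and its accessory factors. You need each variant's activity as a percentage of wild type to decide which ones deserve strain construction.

Use Msh2-Msh6 without nuclease as the baseline, running it if necessary. At about 1.3 molecules per PCNA trimer, Msh2-Msh6 nearly abolishes Pol delta strand displacement through its PCNA interaction, independently of mispair binding. Product returns with active nuclease. Subtracting the polymerase-only lane can therefore make working variants look dead.

Calculate relative activity as 100 × (variant − baseline)/(wild type − baseline), using mature product with both fragments at their expected sizes. Displacement product has one slower, flap-bearing fragment and should be reported separately. Confirm suppression by checking that extra PCNA restores product in the baseline reaction.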